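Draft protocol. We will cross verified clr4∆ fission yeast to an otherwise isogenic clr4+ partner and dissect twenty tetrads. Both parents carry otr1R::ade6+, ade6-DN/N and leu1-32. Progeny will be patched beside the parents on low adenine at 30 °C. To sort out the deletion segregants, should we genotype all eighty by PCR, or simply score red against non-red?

Comments. Segregation of the reporter would normally be the worry, but both parents carry it.

Colour is standing in for genotype, and such proxies can shift with background. Although nearly white with ade6-m210, clr4∆ can be distinctly pink with ade6-DN/N. That misleads a screen when pinks are rejected in favour of whites with other defects. This cross, however, segregates just one silencing mutation, and either shade counts as non-red. The assignments come out the same, so use colour.

1. Incubate the patches for four days.
2. Read the two expected shades from the parental patches already on the plate, as laboratories report different colours for clr4∆.
3. Score reds as clr4+ and those matching the mutant parent as clr4∆, however pink. Expect two of each per complete tetrad.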